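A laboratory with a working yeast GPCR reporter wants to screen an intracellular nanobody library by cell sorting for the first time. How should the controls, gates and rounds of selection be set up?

Start with a mock sort, spiking a known modulator, if available, into irrelevant nanobody cells at 1:1,000. Run both separately, with and without agonist, every sorting day. Use an inducible, low-copy library with a fluorescent expression marker.

Let known binders, expressed like the library, set the sort direction, or keep both tails separately. Even G protein competitors can brighten cells, probably by helping poorly trafficked receptors reach the surface.

Gate on singlets, viability and expression, then on reporter relative to cell size. Use roughly EC80 agonist for inhibitors, saturating agonist for enhancers of maximal output, or EC20 for potency enhancers, stimulating for about four hours. Sort tenfold more cells than library members, keeping the extreme 5% initially and about 1% later.

Plan three or four rounds, alternating with counterselection: unstimulated dark cells for enhancers, or restored responses with nanobody uninduced for inhibitors. Recover without agonist, and freeze and sequence every pool.

Pathway mutants readily masquerade as inhibitors, so retransform plasmids into fresh cells midway, and test final clones against an unrelated receptor.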